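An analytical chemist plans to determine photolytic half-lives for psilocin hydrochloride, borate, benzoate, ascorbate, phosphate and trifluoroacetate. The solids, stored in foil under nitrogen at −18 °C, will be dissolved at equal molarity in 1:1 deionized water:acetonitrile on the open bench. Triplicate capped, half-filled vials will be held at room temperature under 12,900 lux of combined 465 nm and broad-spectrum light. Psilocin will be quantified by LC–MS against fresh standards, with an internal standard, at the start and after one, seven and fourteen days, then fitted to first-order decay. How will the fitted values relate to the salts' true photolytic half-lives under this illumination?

Psilocin is a 4-hydroxyindole that oxidises in aerated solution even in darkness, forming coloured quinoid products and oligomers. Cold storage under nitrogen protects the solids, but the solutions will contain dissolved air, and a half-filled vial holds ample oxygen for an analytical sample. LC–MS measures the psilocin remaining, whatever destroyed it, so each fitted rate constant is approximately the sum of the light-driven and dark rates.

The fitted half-lives will therefore be shorter than the true photolytic ones. Over fourteen days at room temperature, dark oxidation is likely to be substantial for at least some salts. It will also differ among them, because the solvent is unbuffered and oxidation accelerates as pH rises. Borate should be especially vulnerable, the more acidic solutions less so, and ascorbate will protect psilocin until it is consumed. Even the ranking may not reflect photostability.

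The chemist should run foil-wrapped vials of each salt alongside, at the same temperature, and calculate the photolytic half-life as ln 2/(k_light − k_dark), provided both decays are reasonably first-order.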